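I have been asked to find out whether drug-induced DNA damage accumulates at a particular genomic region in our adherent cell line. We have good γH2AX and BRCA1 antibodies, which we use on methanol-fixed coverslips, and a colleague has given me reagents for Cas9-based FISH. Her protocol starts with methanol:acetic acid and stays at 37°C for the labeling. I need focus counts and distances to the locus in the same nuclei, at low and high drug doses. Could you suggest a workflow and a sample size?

Your own staining should come first, all the way through the secondary antibody, with your colleague's fixative afterward. Both of your targets are sensitive to acid. Starting with her protocol would extract histones, costing you most γH2AX foci at the high dose and nearly all at the low dose. Once the antibodies are in place, the staining generally survives.

On the first day, give the cells 5 minutes in prechilled pure methanol at −20°C. Wash with PBS, block in 1% BSA and leave the primaries on overnight at 4°C.

On the second day, wash and add fluorescent secondaries for an hour at room temperature. Alexa Fluor 488 and 555 are suitable. Only when that is finished should you use freshly mixed, cold 1:1 methanol:acetic acid, for 20 minutes at −20°C. Wash three times with PBS, then continue with Cas9 nickase, helicase and probes at 37°C. Please resist adding formaldehyde as insurance. The staining does not require it, and crosslinks probably make the DNA less accessible.

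For sample size, assume your usual methanol counts will hold. Start near 50 cells per condition in each replicate and revise once you know the variance. Contrast could be as little as a third of what you are used to, and colocalization scores may be lower, so set thresholds on the finished coverslips and keep your old images out of biological comparisons.

Do a pilot first, because this has worked unevenly across labs and the count evidence covers little beyond γH2AX and 53BP1 in one cell line. Treat with 0, 1, 10 and 100 μM etoposide for two hours. For each antibody, compare no acid, acid before staining and acid afterward. Proceed if acid afterward gives the no-acid dose response and the counts persist through FISH. Stain for H2B too: it should mirror the DNA, and a hazy peripheral signal points to extraction.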